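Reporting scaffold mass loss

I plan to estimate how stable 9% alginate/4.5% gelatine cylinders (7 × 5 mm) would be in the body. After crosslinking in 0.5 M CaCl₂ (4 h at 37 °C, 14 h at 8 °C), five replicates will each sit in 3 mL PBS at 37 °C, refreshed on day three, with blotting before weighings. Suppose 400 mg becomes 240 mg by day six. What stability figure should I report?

We can start with the arithmetic: 240/400 is 60% retained. What that means depends on what holds the gel together, which is calcium bridging the alginate chains.

Tissue fluid continually supplies about 1.2 mM free calcium. PBS supplies none, its sodium displaces bound calcium, and its phosphate precipitates what is released. Is that enough to matter? Roughly, we have 36 mg of alginate binding at most 90 µmol of calcium, against 60 µmol of phosphate and 900 µmol of sodium over two fills. Those amounts could strip a substantial share of the crosslinks. Leftover CaCl₂ would delay this, making the result depend on rinsing too. Alginate also exchanges ions in the body, but generally weakens more slowly.

We also have gelatine, which calcium does not crosslink and which leaches at 37 °C. It contributes only about 18 mg, so most of our 160 mg loss is water, and blotted weights cannot separate shrinkage from erosion.

We should therefore report “60% wet mass retained (40% lost) after six days in calcium-free PBS at 37 °C”, and give no figure for stability in the body, which this test probably understates. For that estimate, we should repeat with rinsed, equilibrated scaffolds in regularly refreshed medium containing physiological calcium, measuring dry mass as well.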